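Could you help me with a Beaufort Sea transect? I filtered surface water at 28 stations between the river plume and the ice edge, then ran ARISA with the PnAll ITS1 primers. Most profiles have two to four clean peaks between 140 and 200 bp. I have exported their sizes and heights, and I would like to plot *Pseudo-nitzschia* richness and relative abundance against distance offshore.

Peaks arise from whatever the primers amplify, and in Arctic water that commonly includes *Fragilariopsis oceanica* at 190 bp. Counting everything would add a false species and shrink every true proportion.

Calibrate your sizes against sequenced products, then label each peak as confirmed *Pseudo-nitzschia*, *F. oceanica* or unassigned. Count only confirmed species for richness, and divide each one's height by the summed height of confirmed targets. Unassigned peaks may belong to other polar genera, so add them only to an upper richness estimate. Report both excluded groups separately as shares of total signal.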